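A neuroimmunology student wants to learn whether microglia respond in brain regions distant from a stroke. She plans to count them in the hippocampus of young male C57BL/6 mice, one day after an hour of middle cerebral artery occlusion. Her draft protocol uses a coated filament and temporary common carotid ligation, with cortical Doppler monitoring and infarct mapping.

**1. Will the hippocampus be uninjured?**

Not reliably. About half of these mice supply the posterior cerebral artery through the carotid, so ligation can infarct the hippocampus itself and roughly double the lesion.

**2. What should she change?**

She should keep the carotid open, enter through the external carotid stump, temporarily tie the pterygopalatine artery to curb collateral flow, and use a 1.5 mm coating to spare the posterior artery's origin.

**3. How can she verify success?**

She must examine posterior slices, because cortical Doppler misses this damage and success varies across laboratories.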